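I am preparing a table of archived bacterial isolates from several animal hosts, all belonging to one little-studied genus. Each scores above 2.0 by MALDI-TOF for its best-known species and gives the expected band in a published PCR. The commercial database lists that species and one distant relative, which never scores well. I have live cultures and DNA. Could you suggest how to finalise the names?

Start by comparing the database with the genus's described species. If the closest relatives are absent, your evidence supports only "sp.", whatever the host. An unrepresented sister species can clear 2.0 and amplify with the same primers. A poor match to the distant entry cannot exclude it.

Put the presumptive species in a notes column, then sequence nearly all of 16S, including the first 300 bases, for comparison with type strains. Even 98% identity can mean a different species.

Next, build a maximum-likelihood tree with bootstrapping from aligned, concatenated *groEL*, *recA* and *gyrB*, including type strains and several confirmed isolates. Assign names only within a species' cluster. For neighbouring branches, obtain genomes and calculate reciprocal average nucleotide identity. Anything below the 95–96% boundary against every type strain stays "sp." Biochemical panels and G+C content will not settle it.

This problem has not appeared consistently across laboratories. Find out whether it affects yours by adding sequence-confirmed spectra and checking that the nearest relative separates in both scores and a dendrogram.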